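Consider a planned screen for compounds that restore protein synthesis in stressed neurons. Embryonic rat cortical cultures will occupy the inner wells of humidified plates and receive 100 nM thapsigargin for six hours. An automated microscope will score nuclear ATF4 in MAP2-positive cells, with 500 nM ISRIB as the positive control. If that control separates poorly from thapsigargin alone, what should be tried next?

Edge evaporation, the customary suspect, is unlikely with humidified inner wells.

Notice instead that the screen seeks one effect and scores another. Two consequences of a shared signal need not reverse together, and wherever they don't, a surrogate misses real hits however well the assay is tuned.

ATF4 is the surrogate here, and translation is the goal. Compounds resembling the positive control could all be discarded as inactive.

In these neurons, ISRIB can partly restore synthesis while reducing nuclear ATF4 only slightly. Substituting a PERK inhibitor should widen the assay window, but would leave that blind spot. The separation is unexplained and the evidence from different laboratories is mixed, so the next step is to test for it.

Compare vehicle, thapsigargin, and thapsigargin with either ISRIB or the PERK inhibitor GSK2606414 at 2 µM. At five hours, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, including a cycloheximide control, and detect by click chemistry. Stain sister wells for ATF4. If both drugs raise neuronal translation but only GSK2606414 strongly lowers ATF4, screen on translation.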